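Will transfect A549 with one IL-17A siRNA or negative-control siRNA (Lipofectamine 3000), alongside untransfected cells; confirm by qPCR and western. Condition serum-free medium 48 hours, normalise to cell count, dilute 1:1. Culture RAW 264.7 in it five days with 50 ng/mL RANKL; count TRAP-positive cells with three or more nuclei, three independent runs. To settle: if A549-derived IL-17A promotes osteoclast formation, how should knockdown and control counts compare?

Let's start with what we count: cells that have switched on TRAP and fused. RANKL drives both, so without any IL-17A we would still see osteoclasts, and a clean knockdown would match the control. We are looking for an increment above that baseline. Could 50 ng/mL RANKL hide it? It would have to drive nearly maximal formation, but this is a usual working dose, and RAW cultures generally retain room to respond.

What else could move the count? The siRNA might alter other secreted factors, which a negative-control sequence cannot reveal and target qPCR and westerns won't detect. To overturn our prediction, though, that change would have to favour osteoclasts strongly enough to cancel the loss of IL-17A. Nothing here suggests such an opposing effect. It matters more when reasoning backwards, since an off-target decrease could mimic success even if A549 secreted little IL-17A.

Transfection stress and nutrient depletion could also affect the medium. However, both siRNA arms receive the same lipid and conditioning, we normalise to cell number and dilute equally, and untransfected cells expose a general transfection effect. These should contribute little to the difference.

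So, if A549-derived IL-17A promotes osteoclast formation, we expect fewer TRAP-positive cells with three or more nuclei in knockdown medium, with negative-control and untransfected counts similar and higher. The reduction should be partial because RANKL remains. Before attributing an observed drop specifically to IL-17A, we would confirm its fall in the medium and reproduce the effect with a second siRNA or neutralising antibody.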